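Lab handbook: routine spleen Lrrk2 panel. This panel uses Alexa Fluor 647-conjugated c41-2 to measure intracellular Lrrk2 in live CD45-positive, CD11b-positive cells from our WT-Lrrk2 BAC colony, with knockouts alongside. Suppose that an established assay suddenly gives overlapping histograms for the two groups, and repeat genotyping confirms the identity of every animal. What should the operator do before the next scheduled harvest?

These are BAC cells, which contain enough Lrrk2 to stain above knockouts. Overlap caused by scarce protein is expected in wild-type spleen, but here it points to a technical fault.

1. Check the red laser and detector with beads, because an instrument fault can erase separation.
2. Replace the fixation and permeabilization buffers, because the antibody must enter the cells.
3. Titrate fresh antibody beside the current vial to expose a degraded conjugate.
4. Restain both genotypes together to exclude handling differences.

Keep the same mice, and resume harvests once separation returns.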